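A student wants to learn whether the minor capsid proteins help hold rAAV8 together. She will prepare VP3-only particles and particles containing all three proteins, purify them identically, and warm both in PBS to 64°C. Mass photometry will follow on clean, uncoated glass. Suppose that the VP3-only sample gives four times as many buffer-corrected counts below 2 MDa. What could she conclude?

Removing a component can change a particle's exterior as well as its strength, and this instrument senses particles where their exteriors meet a surface. Whenever that meeting produces false events, two equally intact samples can have very different backgrounds. Solvent alone reproduces neither.

The tempting conclusion is that VP1 and VP2 brace the shell. Yet the two types both melt near 74°C. What does differ at 64°C is adhesion: complete capsids now stick, probably through newly exposed, positively charged N-terminal regions, while VP3-only capsids still come and go. Repeated unbinding is accompanied by spurious low-mass counts, so her result could arise without any extra breakage.

She can therefore conclude nothing yet about fragmentation. She should plot positive and negative masses for both types, heated and untreated, and determine the share of events in mirrored capsid windows that are unbinding. If the artifact is responsible, that share and both low-mass spreads should fall together in heated complete capsids and persist in VP3-only ones. A claim of greater breakage requires sedimentation velocity, at 230 and 260 nm, to show more slow material in the same VP3-only sample.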